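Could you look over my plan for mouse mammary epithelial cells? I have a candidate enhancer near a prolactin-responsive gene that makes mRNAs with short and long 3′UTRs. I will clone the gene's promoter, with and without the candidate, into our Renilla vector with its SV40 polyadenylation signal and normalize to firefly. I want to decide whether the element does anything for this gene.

Your gene has two 3′UTRs, so the reporter's ending may matter. In human MCF7 cells, with the PTEN or NUDT21 promoter, enhancers can raise output from a weak proximal polyadenylation site while SV40 output stays flat or falls. Better processing is the likely reason, though the mechanism is unsettled. This isn't established in mouse cells, so check for it. Add a pair with your gene's proximal site completely replacing SV40, and compare the enhancer's fold changes. Before calling the element inactive, also perturb it in the genome and measure isoforms with and without prolactin.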